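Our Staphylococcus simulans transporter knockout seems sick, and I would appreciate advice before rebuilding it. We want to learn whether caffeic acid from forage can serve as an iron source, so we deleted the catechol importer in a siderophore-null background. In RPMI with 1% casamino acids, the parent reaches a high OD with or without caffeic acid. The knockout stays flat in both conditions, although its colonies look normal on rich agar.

Your parent makes no siderophore, yet it thrives in iron-poor medium whose only supplement is casamino acids. That ingredient can contain catechol-like molecules that ferry iron through the importer you deleted. Your knockout may be sound, and any benefit from caffeic acid may be masked. The active substance remains unidentified, so check your bottle by growth.

Inoculate washed parent and knockout into plain and supplemented RPMI, each with or without roughly 20 µM FeCl₃. If supplementation separates the strains and iron reunites them, confirm by complementing. Investigate other defects if iron fails to rescue.

Then move to plain RPMI, with purified amino acids if needed. If you must retain the hydrolysate, reserve one lot and titrate heat-inactivated horse serum, starting around 0.05–0.2%, until the parent stops growing alone but still responds to 50–200 µM norepinephrine. In either medium, verify that neither strain grows well unaided, excess iron rescues both, and norepinephrine rescues just the parent. Finally, measure the blank-corrected OD increase from caffeic acid. Uptake through this importer should give an increase that deletion reduces and complementation restores.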